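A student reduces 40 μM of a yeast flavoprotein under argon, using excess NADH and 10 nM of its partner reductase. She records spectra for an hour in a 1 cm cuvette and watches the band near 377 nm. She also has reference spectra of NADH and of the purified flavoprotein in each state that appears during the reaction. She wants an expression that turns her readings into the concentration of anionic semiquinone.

The usual approach is to fit with free-protein spectra, and its flaw is that a bound partner can weaken the semiquinone's absorbance even while raising its yield. The size of that error follows from Beer's law.

Absorbances add, so for path length l,

A(λ) = l Σ εᵢ(λ)cᵢ.

Suppose a concentration b of semiquinone is bound, and binding shifts its extinction coefficient by δε. Then

A(λ) = l Σ εᵢ(λ)cᵢ + l δε(λ)b.

Ignoring the last term at 377 nm miscounts the radical by b × δε/Δε, where Δε is the semiquinone-minus-oxidized coefficient. When b could be substantial, one measures the optical change by mixing preformed semiquinone with the partner, and counts radicals by calibrated electron paramagnetic resonance with and without it.

Here, however, 10 nM reductase can occupy only about one flavoprotein in 4,000. Even if δε were as large as Δε, the error would be about 0.01 μM.

She can therefore drop the term. She should fit each spectrum to the first equation by nonnegative least squares, including NADH and holding total flavin at 40 μM, and report the fitted semiquinone concentration.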